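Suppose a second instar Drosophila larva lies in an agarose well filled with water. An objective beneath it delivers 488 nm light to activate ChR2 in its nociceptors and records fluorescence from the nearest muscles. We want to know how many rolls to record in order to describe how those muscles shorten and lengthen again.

A rolling larva bends into a C and turns about its long axis. Each recording therefore has two separate properties: the direction of rotation, and whether the facing muscles are entering or leaving the bend. An even split in the first does not imply an even split in the second. Here directions are nearly balanced, but only about a fifth of rolls show relaxation.

Let p be the relaxing fraction. Then N rolls give, on average, N(1 − p) contracting views and Np relaxing views. Contracting views accumulate quickly, so this arrangement suits onset timing.

To obtain R relaxing views takes about N = R/p rolls, or 5R. Adding a margin gives 6R, a budget yet to be tested. If a fraction q of larvae each supply one roll, you need 6R/q animals, and q is small.

Since the cost depends on p, estimate it from about 20 rolls. Far-side stimulation or activation of the downstream Goro neurons might raise it, but neither is known to. Unless a fresh count shows an increase, plan on about 60 rolls for ten relaxing views.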